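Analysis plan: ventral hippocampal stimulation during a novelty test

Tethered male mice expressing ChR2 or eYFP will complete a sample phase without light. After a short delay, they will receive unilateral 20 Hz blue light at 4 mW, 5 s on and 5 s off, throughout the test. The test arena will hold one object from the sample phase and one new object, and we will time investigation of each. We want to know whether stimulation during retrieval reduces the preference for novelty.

Light at retrieval is a concern in the Y-maze, where opsin-free mice score at chance in a repeat session with these pulses through the delay and test. Our mice will be choosing between objects. Novel-object recognition remains interpretable with the same light on throughout the test, so we will use the standard comparison of opsin and control groups.

1. We will set group sizes before testing, using the smallest reduction of interest and the expected variability of object recognition scores, for 80% power at a two-sided significance level of 0.05.
2. We will counterbalance which object is new and which side it occupies. The groups will be interleaved, with identical handling, tethering and light, and the objects will be cleaned between mice.
3. A scorer blind to group will time nose-directed investigation, leaving out climbing or sitting on an object.
4. Mice will be excluded for misplaced fibers, absent expression or total investigation below a minimum fixed in advance. These decisions will be made before unblinding.
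5. Each mouse's score will be 100 × new-object time / time with both objects. We will report each group against the chance value of 50%, as is routine for this task.
6. The primary analysis will compare ChR2 and eYFP scores with Welch's t-test. We will give the difference, its 95% confidence interval and a plot of individual animals.
7. We will also compare total investigation and distance traveled, to see whether any change in preference comes with a general change in activity.

A lower score in ChR2 mice, against eYFP mice that favor the new object, will be reported as impaired object recognition during stimulation. The conclusion will concern memory for objects rather than places. We will proceed with light throughout the test as designed.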